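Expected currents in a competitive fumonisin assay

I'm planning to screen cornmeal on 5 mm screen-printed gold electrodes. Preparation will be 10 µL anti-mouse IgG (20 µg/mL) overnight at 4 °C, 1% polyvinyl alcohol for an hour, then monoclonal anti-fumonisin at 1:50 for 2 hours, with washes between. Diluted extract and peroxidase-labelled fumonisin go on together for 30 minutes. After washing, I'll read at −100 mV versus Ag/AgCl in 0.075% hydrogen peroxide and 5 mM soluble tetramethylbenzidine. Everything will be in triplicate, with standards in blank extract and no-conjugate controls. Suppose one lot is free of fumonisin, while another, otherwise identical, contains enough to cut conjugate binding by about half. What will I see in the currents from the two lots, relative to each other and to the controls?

The anti-mouse IgG holds the monoclonal on the electrode, and fumonisin from the extract competes with the peroxidase conjugate for its binding sites. After washing, the remaining peroxidase uses hydrogen peroxide to oxidise tetramethylbenzidine, which is reduced again at −100 mV. You therefore measure a cathodic current, negative by the usual convention, whose magnitude increases with the amount of bound conjugate.

With substrate in excess and a fixed reading time, the enzyme-dependent current should be roughly proportional to bound enzyme. Some current also comes from the electrode and from direct reduction of peroxide or traces of already oxidised substrate. That should be small at this mild potential, is shared by both lots, and is measured by your no-conjugate controls. Matrix effects should be shared too, because the lots are otherwise identical and the standards are in blank extract.

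The fumonisin-free lot will give the largest cathodic current, matching the zero standard, and the no-conjugate controls will give the smallest. The contaminated lot will fall about midway between them, with roughly half the clean lot's current after background subtraction, placing it near the midpoint of your calibration curve.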